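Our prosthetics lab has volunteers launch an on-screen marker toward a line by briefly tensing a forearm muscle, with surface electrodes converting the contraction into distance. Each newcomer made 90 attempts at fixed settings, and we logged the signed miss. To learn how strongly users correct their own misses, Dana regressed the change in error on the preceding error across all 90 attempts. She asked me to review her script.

Dana's slope partly measures newcomers learning the muscle-to-distance mapping. Their large, same-signed opening misses dominate the fit and lower the apparent correction rate. She should use each person's steady state instead. Fit a robust mean to the last ten errors, extend backward one attempt at a time to the first, and keep the window whose mean has the narrowest 95% confidence interval. After confirming that its errors are flat and near zero, she should robustly regress error change on current error there, with an intercept, and report the negated slope.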